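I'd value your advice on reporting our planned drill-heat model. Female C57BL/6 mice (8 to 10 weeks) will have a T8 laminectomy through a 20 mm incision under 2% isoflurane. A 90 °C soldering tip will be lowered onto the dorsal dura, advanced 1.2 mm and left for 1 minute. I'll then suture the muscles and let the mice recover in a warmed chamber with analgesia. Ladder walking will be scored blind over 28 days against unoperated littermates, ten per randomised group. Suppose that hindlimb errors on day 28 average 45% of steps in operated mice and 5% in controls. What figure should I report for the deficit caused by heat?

The subtraction gives 40 percentage points, but I need to ask what separates these groups besides heat. The operated mice also receive anaesthesia, muscle dissection, a laminectomy and a metal tip pushed towards the cord.

I first wonder whether exposing and touching the dura could impair walking. It can, but a clean single-level laminectomy with light contact usually leaves little deficit by four weeks. I would expect a few percentage points at most, far too little to explain 40.

The 1.2 mm advance is much more serious. A mouse's thoracic cord is only roughly 1.2 to 1.5 mm deep, with very little fluid around it and bone beneath. Advancing that far from the dural surface would compress it through most of its depth, or penetrate it, even allowing for some movement of the spine. Holding it there for a minute is a severe mechanical injury, and considerably smaller displacements can produce lasting deficits. A cold tip could plausibly cause much or all of the observed error rate. The 90 °C tip will probably damage tissue too, but unoperated littermates cannot reveal how much it adds.

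I would therefore report no figure for heat alone. The supported result is a 40 percentage point increase in hindlimb errors after combined laminectomy, compression and heating, at 45% versus 5%. Before starting, I would add a randomised group with identical surgery and the same tip at body temperature, advanced 1.2 mm for one minute. The heated minus unheated difference would estimate what heat adds to compression, although severe compression could leave little room to detect it. For a model of drill heat itself, I would drop the advance and compare heated and body-temperature tips resting lightly on the dura.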